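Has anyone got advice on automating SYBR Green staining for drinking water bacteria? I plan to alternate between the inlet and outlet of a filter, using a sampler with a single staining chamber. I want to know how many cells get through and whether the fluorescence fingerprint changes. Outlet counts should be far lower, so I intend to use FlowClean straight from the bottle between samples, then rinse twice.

Begin with 1% FlowClean, and test both what it leaves behind and what it does to your fingerprints.

Stronger cleaner does not guarantee a cleaner measurement. On the OC-300, straight FlowClean leaves as much carryover as water for some species. Both straight and 10% cleaner also slightly change the DAPI fingerprint of live Kocuria rhizophila after two rinses. Whether or not traces of protease produce that change, dropping to 1% avoids it while cleaning about as well as 10%. Your mixed community, stain and sampler could give a different outcome, so proceed as follows.

1. Combine 5 mL FlowClean and 495 mL ultrapure water.
2. Set the wash to reach every port, chamber and syringe after each measurement, with two ultrapure water rinses along the same route.
3. Collect one bottle of inlet water and split it, so that changes in the supply cannot masquerade as wash effects.
4. Run ultrapure water first to establish the background.
5. Run a few pairs of inlet sample followed by blank, washing with water only. Repeat with 1% and then with straight cleaner.
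6. For each pair, calculate carryover = (blank cell concentration − background)/inlet cell concentration.
7. Overlay the fingerprints from each cleaner on the water-only ones, looking for shifts beyond the scatter among replicates.

Pay particular attention to step 6. On the OC-300, about 1–4% carries over even with the 1% wash. If yours is similar, a perfect filter could appear to pass a few percent of the incoming cells. Multiply each inlet concentration by your carryover fraction to see how much of the following outlet count it could explain.

Keep 1% if the fingerprints hold and it cleans about as well as your best wash, and report passage through the filter only where outlet counts clearly exceed background plus carryover.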